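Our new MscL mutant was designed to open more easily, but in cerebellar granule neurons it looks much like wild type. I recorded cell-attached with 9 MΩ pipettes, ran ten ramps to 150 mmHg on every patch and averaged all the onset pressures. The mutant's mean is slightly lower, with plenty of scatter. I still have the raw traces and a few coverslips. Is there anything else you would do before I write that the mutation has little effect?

Your averages may combine two different responses. Early suction often yields partial ones, whose thresholds hardly distinguish variants, perhaps because the cytoskeleton is still bracing the patch. Including them can make a large effect look trivial.

First, recode the files and hide the pressure channel. Remove sweeps without baseline recovery. Mark clusters of small events as partial, and larger, cleaner currents with a sharp shutoff as full.

Next, restore the pressures and measure each onset. Average the two types separately per patch, then test mutant against wild type using only full thresholds, with n equal to the number of cells. Leave patches that never converted out of that test, but report their proportion, along with partial thresholds and conversion cycle.

Finally, graph threshold against ramp number. A drop that accompanies the waveform change and then flattens supports this reading. Since the pattern is not well established across mutants, spend your remaining coverslips on excised patches, which should reproduce the full thresholds. Also confirm that ten ramps evoke nothing similar in reporter-only neurons.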